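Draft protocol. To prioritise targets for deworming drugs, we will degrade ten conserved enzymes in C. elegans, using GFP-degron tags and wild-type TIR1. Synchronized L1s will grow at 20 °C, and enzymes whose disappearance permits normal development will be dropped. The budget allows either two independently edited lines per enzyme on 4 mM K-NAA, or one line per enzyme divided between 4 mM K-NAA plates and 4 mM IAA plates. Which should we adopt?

Comments. Candidates will be discarded for good on a lack of effect, so ask what each kind of duplication could catch. Two tests that share a treatment also share whatever that treatment misses, and their agreement says nothing about it.

A second line guards against a stray mutation or faulty edit. Both lines, however, could lose GFP and reach adulthood on K-NAA when IAA would have arrested them, and you would throw away a useful target. The auxins can differ that much, although how often and why are unknown.

Take the second design. Neither auxin is the stronger for every protein, and GFP clearance doesn't predict the phenotype, so a negative needs both.

1. Pour 4 mM IAA plates from a 400 mM stock, with 1% ethanol controls, and 4 mM K-NAA plates, with plain controls.
2. Put every line and the TIR1-only parent on all four, using at least 100 larvae per condition.
3. After two hours or more, check GFP in several tissues.
4. Record stage and percent arrest daily through day four, and inspect adult gonads.
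5. Retain any enzyme giving reproducible arrest on either auxin with healthy controls. Drop one only after verified depletion and normal development on both.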